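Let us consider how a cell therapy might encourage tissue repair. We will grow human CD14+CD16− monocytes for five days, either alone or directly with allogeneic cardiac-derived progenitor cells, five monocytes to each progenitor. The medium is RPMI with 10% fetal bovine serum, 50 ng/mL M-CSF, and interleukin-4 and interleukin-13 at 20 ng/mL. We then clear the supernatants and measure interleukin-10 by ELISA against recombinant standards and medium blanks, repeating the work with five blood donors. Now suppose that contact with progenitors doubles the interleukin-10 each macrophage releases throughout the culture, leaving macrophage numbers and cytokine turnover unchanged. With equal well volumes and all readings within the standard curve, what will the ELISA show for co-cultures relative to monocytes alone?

Your ELISA responds to the concentration of antibody-recognizable interleukin-10 in the well, whichever cell made it. That concentration reflects the number of producing cells, their secretion rate, removal and volume. You have fixed macrophage numbers, turnover and volume, so doubling secretion throughout the culture should double the macrophage contribution at harvest, even if some cytokine is continually consumed.

The main thing that could give the same signal is secretion by the progenitors, which also sit in M-CSF, interleukin-4 and interleukin-13. If the macrophages did not respond at all, the progenitors would have to supply as much interleukin-10 as the entire macrophage population to mimic a doubling. At the seeding ratio, that means about five times as much per cell, or somewhat less if they proliferate. This is unlikely, because macrophages grown in M-CSF are capable producers, whereas stromal-type cardiac cells generally make little or none, and these cytokines are not expected to change that. Even a contribution of a tenth of the macrophage baseline would only move the ratio from 2.0 to 2.1. Without a macrophage response, you would therefore expect a ratio near one.

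Serum or the added cytokines could in principle contribute background or mask some signal. However, both arms share the same medium, your blanks reveal its background, and any proportional loss of recovery cancels in the ratio. Readings within the standard curve also exclude compression through saturation.

The co-cultures should show about twice the blank-corrected interleukin-10 concentration of monocytes alone. Absolute levels may differ considerably among the five donors, so express each co-culture against its own donor's monoculture, and the paired ratios should cluster around two.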